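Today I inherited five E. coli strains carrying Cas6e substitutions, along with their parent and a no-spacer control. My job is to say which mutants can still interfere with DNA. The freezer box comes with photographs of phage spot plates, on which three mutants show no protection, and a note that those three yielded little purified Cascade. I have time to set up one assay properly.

Neither observation proves them dead. Low yield can coexist with activity, and plaques can conceal partial defence, presumably because infection keeps cycling. I will spend my time on transformation efficiency.

I need a compatible empty vector, a target version with protospacer and functional PAM, and a matched seed escape mutant. Complexes must be there when DNA enters, so I will induce all seven strains before making them competent. I will electroporate about 10 ng of each plasmid separately into at least three independent batches and select for it.

My score is I = log10(empty / target), using colonies per microgram within each batch, minus the no-spacer score. The parent should be near 2, with escape matching empty everywhere. Any reproducible, target-specific drop counts. I will write "undetectable" only if the confidence interval includes zero and excludes my working margin of 0.5.

Because Cas6e processes guides, negatives need retesting with guides supplied independently of processing. The case for better sensitivity is thin, too, so I will check it with a known weak PAM.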